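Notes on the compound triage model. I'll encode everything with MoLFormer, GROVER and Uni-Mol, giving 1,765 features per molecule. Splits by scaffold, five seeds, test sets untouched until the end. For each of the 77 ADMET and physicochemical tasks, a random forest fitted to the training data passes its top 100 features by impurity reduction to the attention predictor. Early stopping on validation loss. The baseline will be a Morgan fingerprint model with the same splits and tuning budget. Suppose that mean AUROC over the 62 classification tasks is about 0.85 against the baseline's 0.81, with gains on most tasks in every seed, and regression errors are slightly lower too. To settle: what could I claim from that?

The step I looked at hardest is the cut from 1,765 features to 100, which discards about 94% of them. That could lose information and change which molecules look similar. However, learned embeddings are highly correlated, and each task gets its own selection. For a typical dataset of roughly a thousand to ten thousand compounds, you have about 10–100 examples per retained feature, against roughly 0.6–6 without selection, so labels are likely to run short before features do. More importantly, any loss is already included in your 0.85. It might mean that another version would do better, but it cannot manufacture an advantage, because the forest sees only training data.

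I also weighed the gain against the noise of scaffold splits. A small test set might give an AUROC uncertainty of roughly 0.03–0.05, comparable to your 0.04 improvement. Averaged over 62 tasks, however, the uncertainty in the difference should be nearer 0.01, even if related endpoints leave only about twenty independent ones. Gains on most tasks in every seed also argue against a lucky split or a few outliers. Individual wins may be uncertain while the overall advantage is convincing.

You could claim that the complete pipeline predicts held-out scaffolds better than an equally tuned Morgan fingerprint baseline across this collection, raising mean classification AUROC from about 0.81 to 0.85, with slight improvements on the 15 regression tasks. That corresponds to misranking about 15% of positive–negative pairs instead of 19%, roughly a fifth fewer, and is a reasonable basis for preferring it for triage on comparable chemistry. Report the per-task differences alongside the mean. Crediting the gain specifically to the three encoders, the selection or the attention predictor would require ablations, but the performance claim stands without them.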